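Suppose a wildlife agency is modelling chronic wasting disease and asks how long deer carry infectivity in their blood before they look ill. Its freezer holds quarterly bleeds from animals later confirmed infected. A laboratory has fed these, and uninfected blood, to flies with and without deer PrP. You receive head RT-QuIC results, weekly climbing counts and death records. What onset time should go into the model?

Most people would take the first bleed that makes fly heads RT-QuIC positive. But that date may never arrive, and the model would then say that blood is never infectious. Seeding appears when these flies eat infected brain. With infected blood, they slow down and die sooner while seeding stays undetectable.

So build the timeline from the climbing counts. Add the number at the top to the total, subtract the number at the bottom, and divide by twice the total. Regress that on age for each vial. Now ask two questions of every bleed. Do PrP flies decline significantly faster than those given matched uninfected blood? Is that difference absent in non-PrP flies with the same driver? Two yeses make a presumptive positive, and shorter survival backs it up.

Give the modellers each deer's earliest positive bleed as first detection. True onset could be earlier, because early blood has weaker effects. Tell them also that this approach rests on few donors and has not formally proved prions responsible, so they should seek confirmation by amplification directly on the archived blood.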